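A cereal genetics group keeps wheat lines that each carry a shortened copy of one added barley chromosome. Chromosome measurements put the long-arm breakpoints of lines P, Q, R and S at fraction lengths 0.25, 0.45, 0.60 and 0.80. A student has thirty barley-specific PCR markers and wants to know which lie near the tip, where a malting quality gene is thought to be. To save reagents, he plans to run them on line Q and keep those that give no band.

**Question 1. What would a band in Q establish?**

It would show that the sequence is somewhere in the plant. The value 0.45 describes one chromosome's visible length and cannot exclude distal material surviving elsewhere. Wheat deletion 1AL6 illustrates the danger: although listed at 0.56, it retains some markers missing from 1AL3, which breaks at 0.61. Wheat markers on that arm are therefore binned with 1AL3 and 1AL1. Line Q may be sound, but repeating its PCRs cannot show that.

**Question 2. How should he place the markers?**

1. Confirm the arm with whole-chromosome and telosomic addition lines, using plain wheat as a negative control.
2. Score every marker on all four lines. Include several known distal markers spread along the arm, since a single control could miss a retained piece.
3. Arrange the columns as P, Q, R and S, and check that losses nest. A marker absent from one line must be absent from every line retaining less of the arm.
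4. Repeat any conflicting reactions. If one line reproducibly breaks the order for several markers, stop using its breakpoint and check its records for other aberrations.
5. Using the consistent lines, place each marker between the highest breakpoint at which it is absent and the lowest at which it is present. Markers present in all lie proximal to the first breakpoint, and those absent from all lie distal to the last.
6. Compare the bins with linkage positions or syntenic gene order, expecting broad agreement.

**Question 3. Suppose several markers amplify in Q but never in P, R or S. Where do they belong?**

They belong at 0.80–1.00, as the three consistent lines indicate. His original plan would have discarded the very markers he wanted. He should drop Q as a boundary, although this pattern alone does not prove a translocation. If all four lines nest, ordinary scoring applies to them all.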